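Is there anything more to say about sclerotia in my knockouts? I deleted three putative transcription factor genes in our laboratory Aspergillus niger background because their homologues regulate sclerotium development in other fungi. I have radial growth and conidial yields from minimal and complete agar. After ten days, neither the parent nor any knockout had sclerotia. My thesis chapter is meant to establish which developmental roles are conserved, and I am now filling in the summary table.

Yes, you can score this trait, but it takes dedicated plates. With the parent at zero, a knockout that has lost the ability looks perfectly normal. The parent will usually form plenty of sclerotia once exposed to Triton X-100 on a suitable base.

1. Make malt extract agar with 1% v/v Triton X-100, plus a matching set without it to catch spontaneous formation. Neither of your current media supports induction, even with detergent added.
2. Spread 100 µL of a suspension at 250 conidia/mL on each 9 cm plate. The working range is about 25–100 conidia.
3. Grow at 30°C with unchanging lighting conditions. Inspect the colony edges under a stereomicroscope after six days, and again after fourteen to separate slow from absent.
4. Divide the sclerotia on well-separated colonies by the number of those colonies. Note colony density, size and the fraction bearing sclerotia.

Do about three runs, comparing each knockout with the parent on the same batch. Expected counts are not well established, so let your parent set the baseline. Trust a zero only when the parent responds and the knockout grows adequately on detergent. Head the table column "Triton-induced sclerotium formation".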